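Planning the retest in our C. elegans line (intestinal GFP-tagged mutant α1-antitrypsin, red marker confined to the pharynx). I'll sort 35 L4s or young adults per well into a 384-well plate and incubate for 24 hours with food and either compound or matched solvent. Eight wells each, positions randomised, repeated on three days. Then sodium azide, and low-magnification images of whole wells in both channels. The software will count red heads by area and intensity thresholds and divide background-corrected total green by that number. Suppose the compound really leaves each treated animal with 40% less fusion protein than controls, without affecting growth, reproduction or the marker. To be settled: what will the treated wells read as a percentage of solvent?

Your numerator includes everything green in the well, while your denominator includes only heads that pass the thresholds, so offspring are worth considering. Over 24 hours these animals will lay eggs, and some will hatch. The larval pharynxes should be too small to count, but their intestines will add green. Each hatchling has only roughly 1% of an adult's volume or less, however, and has had little time to accumulate fusion protein. Reproduction is equal between groups, and the larvae are also exposed to compound, so their contribution largely scales with that of the adults. Even if unresponsive embryos and larvae supplied a tenth of the control signal, you would read 64% instead of 60%.

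Gut autofluorescence acts similarly, since subtracting the well background does not remove it. It would need to supply about a quarter of the control signal to move the reading to 70%. That is unlikely in young adults accumulating an intestinal GFP fusion.

Touching heads may occasionally be merged or rejected, inflating green per animal. With 35 immobilised worms per well, and with size and marker brightness unchanged, that error should be small and similar in both groups, so it cancels in the ratio.

You should expect the treated wells to read about 60% of solvent, perhaps a few points higher because of residual green that does not respond to the compound.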